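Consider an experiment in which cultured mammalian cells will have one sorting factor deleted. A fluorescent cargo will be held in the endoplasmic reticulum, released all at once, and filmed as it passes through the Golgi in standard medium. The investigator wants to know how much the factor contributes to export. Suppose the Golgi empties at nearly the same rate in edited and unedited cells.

**1. Does this show that the factor contributes little?**

No. It shows that bulk exit speed is preserved in intact cells. HeLa cells lacking the adaptor AP-1 also export GPI-anchored cargo at almost normal speed, but without microtubules they need 1.5 to 2 times as long as controls. If this factor behaves similarly, the planned experiment would miss its role.

**2. What should the investigator do?**

Prepare edited and unedited cells, each with and without 10 µM nocodazole to remove microtubules. Start the drug four hours before release and keep it present. Release the cargo with 100 µg/mL cycloheximide in every sample to stop further synthesis, and film for two hours. Outline all Golgi stacks with a marker such as GalT, since nocodazole scatters them.

For each sample, find the time from peak Golgi fluorescence to half that value, or give the fraction retained if nothing leaves. Measure arrival separately, because late arrival can resemble slow exit. Then compare edited with unedited cells within each condition, and look for excess tubules in the intact cells.

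Unedited cells should slow only modestly in nocodazole. If they stop exporting, that arm tells you nothing. A defect that grows shows a role in microtubule-independent export, without giving the factor's share of normal traffic.

**3. A student asks, "But do we actually know why taking away microtubules brings the defect out?"**

The reason isn't settled. Intact AP-1 knockout HeLa cells make many tubules carrying different cargoes together, and these probably drain the Golgi without proper sorting. It is also possible that nocodazole, which scatters the Golgi, increases the need for AP-1.

The decision is the same either way. If the defect does not grow and carriers look normal, use the intact-cell result. If it grows or tubules are excessive, report both conditions and examine sorting, for example by co-releasing two differently routed cargoes and comparing their shared tubules.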